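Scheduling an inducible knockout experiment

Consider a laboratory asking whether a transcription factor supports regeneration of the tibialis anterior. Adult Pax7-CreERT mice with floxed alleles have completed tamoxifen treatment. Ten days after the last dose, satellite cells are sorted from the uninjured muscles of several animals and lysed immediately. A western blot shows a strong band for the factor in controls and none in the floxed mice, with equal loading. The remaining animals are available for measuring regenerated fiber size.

The schedule depends on whether the protein is gone when repair starts. Long-lived proteins, of which CaMKII appears to be one, can remain in dormant satellite cells for months after gene deletion. Such targets call for a preparatory injury, full regeneration and confirmation of protein loss, with the outcome measured after a second injury.

Here, the blot settles the matter. The cells came from undamaged muscle and had no opportunity to divide in culture, so they represent the population that will begin the repair. They already lack the factor, and the conventional single injury is appropriate.

Inject cardiotoxin into the tibialis anterior at the same interval after tamoxifen, treating knockouts and controls alike and including Cre-only animals. Collect the muscles 14 days later. Measure the cross-sectional area of regenerated fibers over whole sections, and compare groups with each mouse as one replicate.

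An additional injury would cost two months and complicate interpretation, because any deficit from the first repair could carry into the second.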